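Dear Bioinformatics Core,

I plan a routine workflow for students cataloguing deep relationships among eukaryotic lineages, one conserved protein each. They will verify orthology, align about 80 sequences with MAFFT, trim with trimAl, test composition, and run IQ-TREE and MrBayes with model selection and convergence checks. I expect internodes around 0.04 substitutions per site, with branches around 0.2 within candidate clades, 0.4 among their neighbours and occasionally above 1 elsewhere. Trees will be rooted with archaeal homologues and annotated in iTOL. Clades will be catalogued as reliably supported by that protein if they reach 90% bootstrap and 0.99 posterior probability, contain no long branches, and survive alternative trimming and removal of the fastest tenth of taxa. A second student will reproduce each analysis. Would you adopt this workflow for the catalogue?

An internode of 0.04 represents roughly twelve to twenty substitutions in a protein of 300 to 500 aligned residues. That is a small signal, and later changes on much longer branches will overwrite some of it and imitate other groupings.

Several risks are already handled. Orthology checks address paralogues, alternative trimming tests dependence on doubtful columns, and composition tests catch gross differences between sequences. A gene tree can differ from the species tree, but you sensibly claim support only from that protein.

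My remaining concern is the assumption that a clade without long branches is safe from long-branch attraction. If faster lineages are drawn towards one another or towards the distant archaeal root, the slower ones are grouped by default, sharing ancestral residues that the others have lost. The resulting false clade contains only short branches and so passes your filter. Your expected candidates, at 0.2 beside neighbours at 0.4, fit that pattern, with a difference five times the internode. Removing the fastest tenth discards about eight sequences, probably those above 1 and some archaea, while leaving that local contrast largely intact. Standard models can underestimate convergence at sites tolerating few amino acids, and both programs may share this error. High support and a second student's reproduction would therefore not exclude it. A twofold contrast will not always mislead, but your criteria cannot show when it has.

I would adopt the workflow with one added test before a clade is labelled reliable. Simulate alignments of the same length under a site-heterogeneous model, using fitted trees in which the candidate is broken up by its faster neighbours, and run them through the students' tree inference. IQ-TREE can generate these, so the test can be scripted. If the absent clade reappears with strong support more than rarely, catalogue it as unresolved. I am fairly confident that the gap is real, but unsure how many entries it would affect.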